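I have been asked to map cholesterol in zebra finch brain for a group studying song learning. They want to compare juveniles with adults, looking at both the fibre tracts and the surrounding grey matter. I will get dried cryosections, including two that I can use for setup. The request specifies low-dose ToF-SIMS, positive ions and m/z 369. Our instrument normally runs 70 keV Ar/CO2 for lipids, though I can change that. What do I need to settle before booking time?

The grey matter is the demanding part, so I need to settle the beam first. My habit would be to leave Ar/CO2 on because it breaks up fewer molecules. But less breakage does not mean more counts. In dried mouse brain, at low dose in positive mode, that beam yields less m/z 369 than the harsher 40 keV C60, and cerebellar grey matter comes out close to blank. If the finch sections behaved that way, I would hand over a picture of the tracts and little else.

Should I just use C60? It can give plenty of counts in mouse, but it can also nearly miss grey matter, and laboratories get different results. Water clusters show both grey and white matter clearly, and they follow the concentration ratio between the two more closely. I will start with them. All this comes from rodent tissue, so one setup section goes to checking how the beams compare in a bird.

First, I will tune CO2-doped water clusters to about 20,000 molecules each at 70 keV, and set the dose near 1e12 ions/cm².

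Next, I will pick a uniform stretch of pallial grey matter, standing in for the cortex I would use in a mouse. I will image neighbouring untouched patches, some with water and some with Ar/CO2, keeping the dose equal and the polarity positive.

Then I will set the difference in m/z 369 yield against the variation among patches. A lead for water far larger than that variation means our routine beam under-detects cholesterol in finch grey matter too.

Finally, I will hold the settings fixed across both ages and label the maps as relative signal, since counts are not concentrations.

I am booking the water source, with the setup section first in the queue.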